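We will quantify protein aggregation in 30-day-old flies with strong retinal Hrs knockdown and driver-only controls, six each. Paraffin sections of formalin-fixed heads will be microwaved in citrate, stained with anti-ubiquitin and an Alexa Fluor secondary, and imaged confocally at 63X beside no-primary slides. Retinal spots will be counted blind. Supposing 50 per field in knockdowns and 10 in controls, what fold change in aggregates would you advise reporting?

Dividing 50 by 10 gives a fivefold change in aggregates only if a ubiquitin-positive spot represents the same kind of object in both genotypes. Hrs knockdown gives a specific reason to doubt that. Hrs is the ESCRT-0 component that captures ubiquitinated membrane proteins and passes them on for sorting into multivesicular bodies. When it is depleted, ubiquitinated receptors accumulate on enlarged endosomes. Anti-ubiquitin labels that cargo as well as aggregates, and at 63X an endosome roughly a micrometre across can look just like an inclusion, particularly after paraffin processing has extracted its membrane lipids.

This error would not cancel in the ratio, because the knockdown itself creates the extra structures. Forty labelled endosomes per field would explain the entire difference with no change in aggregation, and twenty would reduce it to threefold. Such numbers are quite plausible in a field containing many cells with strong knockdown. True aggregates could also increase, since ESCRT disruption can impair autophagic clearance, but this stain cannot divide the signal between the two. No-primary slides and blind counting do not help, because the antibody is correctly detecting ubiquitin.

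Retinal autofluorescence could also differ if the knockdown eyes degenerate. That is a smaller concern, since it would have to supply tens of spots per field and would show on no-primary slides from each genotype.

No fold change in aggregates should be reported from these data. The supported statement is a fivefold increase in ubiquitin-positive puncta, with a substantial part likely to be endosomal cargo. An aggregation claim would need co-staining for Rab5 and Rab7, alongside Ref(2)P, with counts restricted to puncta lacking endosomal markers. Because Ref(2)P can also associate with ubiquitinated vesicles, this should be backed by detergent-insoluble ubiquitin measurements or electron microscopy showing inclusions without a surrounding membrane.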